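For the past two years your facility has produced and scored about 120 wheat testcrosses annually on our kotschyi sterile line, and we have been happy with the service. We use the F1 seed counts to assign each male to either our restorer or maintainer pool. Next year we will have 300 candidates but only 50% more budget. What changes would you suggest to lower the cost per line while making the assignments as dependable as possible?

I would screen all 300 with markers for wheat 1BS and rye 1RS, then testcross selectively. Your budget covers about 180 testcrosses at the present rate, before genotyping. Lines fixed for 1RS.1BL lack the main restorer, Rf(multi), and usually maintain, while most lines with 1BS restore to some degree. Scoring both arms also catches heterozygous or mixed lines.

First, check the markers on stored seed of 40 to 50 lines already scored, including both pools and any awkward cases. If agreement is good, assign candidates provisionally by genotype. Spend the testcrosses on unfamiliar pedigrees, families where the markers disagreed, and lines you are most likely to advance. If agreement is poor, cull on agronomy first and testcross the survivors.

Treat a line with 1BS but a sterile F1 as unresolved rather than as a maintainer or marker error, because a working restorer can fail in the F1 and reappear on backcrossing. Check your existing maintainer pool for these too. For any worth keeping, we can pollinate the F1 with your sterile line's maintainer and score progeny carrying the candidate's 1BS.

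We can also make each test cheaper by starting with four F1 plants and two bagged heads each, scoring obviously full or empty heads by eye, and counting only the rest. Keep spare F1 seed and about a tenth of the budget for repeating intermediates, with known restorer and maintainer crosses in every batch.

Any line should still pass a full testcross before becoming a parent (on the intended female, for restorers), because markers miss weak restoration and minor restorer genes elsewhere. Be strictest with maintainers, where a mistake can waste years of backcrossing.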